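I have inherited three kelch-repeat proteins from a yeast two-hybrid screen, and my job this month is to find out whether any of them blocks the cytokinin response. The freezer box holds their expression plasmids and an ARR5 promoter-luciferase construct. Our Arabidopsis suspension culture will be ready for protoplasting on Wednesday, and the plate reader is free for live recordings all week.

Before I can see a block, I need a sizeable response. Letting the cells rest until Thursday would raise background luciferase and bury most of the induction. So I'll transfect at nine on Wednesday, begin recording at three, and give zeatin or mock at four.

Good timing still leaves this reporter feeble, apparently because B-type regulators are scarce. I'll therefore co-transfect 1 µg of ARR2 plasmid for every 200,000 cells. Then I can ask whether each kelch protein shrinks the hormone-dependent light relative to ARR2 without a candidate.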